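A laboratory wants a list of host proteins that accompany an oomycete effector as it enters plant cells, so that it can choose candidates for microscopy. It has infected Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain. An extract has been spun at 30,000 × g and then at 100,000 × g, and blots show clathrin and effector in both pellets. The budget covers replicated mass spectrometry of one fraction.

The candidate list will be useful only if the captured compartments carry the effector. Make the 30,000 × g pellet the primary input for immunopurification.

The small size of coated vesicles suggests the faster pellet. Plant vesicles, however, lose clathrin gradually and retain some at the early endosome, which probably explains why clathrin recovers effector mainly from the slower pellet. Crude blots conceal this difference, since effector in the faster pellet may belong to unrelated vesicles, including the pathogen's own.

Before committing samples, resuspend each pellet without detergent and incubate it separately with anti-GFP beads. Blot eluates representing equal amounts of leaf, and compare both total effector and effector divided by captured bait. Submit the fraction these measures support. Endosomal markers cannot decide the matter, because both captures recover them. Confirm also that capture removes endoplasmic reticulum, Golgi and chloroplast markers, whose compartments would otherwise contaminate the list.

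The preference rests on mostly qualitative evidence from one host and pathogen pair, so this preliminary blot is worthwhile. Treat the resulting proteins as associated candidates whose roles remain untested.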